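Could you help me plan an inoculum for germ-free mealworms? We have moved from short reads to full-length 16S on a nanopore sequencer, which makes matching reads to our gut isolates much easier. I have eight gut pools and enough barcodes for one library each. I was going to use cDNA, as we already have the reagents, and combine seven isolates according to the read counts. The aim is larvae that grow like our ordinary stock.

Use those barcodes for DNA. Longer reads improve identification, but cDNA on any instrument reflects how much rRNA each taxon contains. Because that amount per cell changes with identity and growth, one organism can swamp the profile or wrongly take first place. If you convert that profile into cell numbers, the same seven isolates that might have supported your mealworms could prove worse than leaving them sterile.

Here is the order I would work in.

1. Extract total DNA from each pool using a soil kit with bead beating, and amplify the full-length gene.
2. Pair the abundant taxa with your mealworm isolates. Calculate share = taxon's mean relative abundance ÷ sum of the selected taxa's means. For instance, a taxon averaging 28% in a set totalling 80% gets 35%. Include more isolates if this rescaling puts the leader far outside what your pools show.
3. Plate the bran your stock feeds on, and use the counts to choose the overall dose.
4. Raise separate cultures and adjust them to the same viable count in buffer without nutrients. A 35% share then means 3.5 mL in a 10 mL mixture.
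5. Rear replicate dishes with your mixture, with the natural community and with no bacteria. Analyse survival and weight by dish, since hatch rate alone can miss damage. If survival drops below the germ-free group's, the mixture is actively harmful.
6. Culture guts from the survivors to see what established. Do not expect the host or the other strains to compensate for bad ratios. If growth is poor, reduce the most abundant member before seeking new isolates.

This advice rests on little direct recipe testing, and results elsewhere are mixed, so let step 5 decide whether it holds for mealworms. DNA remains an approximation, affected by dead cells and gene copy number.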